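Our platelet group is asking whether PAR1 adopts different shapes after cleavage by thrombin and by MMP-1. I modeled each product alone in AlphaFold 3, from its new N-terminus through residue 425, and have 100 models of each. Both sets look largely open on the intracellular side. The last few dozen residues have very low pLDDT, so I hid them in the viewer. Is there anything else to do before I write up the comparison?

Yes, rerun both products with their input sequences ending at the same residue just past helix 8. The tail you hid can enter the receptor's own G protein cavity during prediction and may prop it open, however low its confidence. Hiding or deleting it afterward leaves that geometry intact.

Unhide it to check for insertion, then compare cavity widths before and after the rerun, since the effect's size is unknown. Opening that goes away implicates the tail. Base your protease comparison on the shortened ensembles, and test any suggested difference experimentally.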